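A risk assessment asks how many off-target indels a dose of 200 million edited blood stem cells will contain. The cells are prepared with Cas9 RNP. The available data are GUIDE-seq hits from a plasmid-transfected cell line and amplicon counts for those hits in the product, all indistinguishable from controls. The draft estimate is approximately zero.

For N cells and diploid sites, the expected number of altered alleles is

B = 2N × Σ fᵢ,

where fᵢ is the product's background-subtracted indel fraction at site i.

The sum runs over the genome. The draft includes a term only if that site was cut, tagged and recovered in the cell line. Tagging is incomplete and susceptibility varies between systems, so omitted terms can exceed every included one. A single omitted site at 0.2% would add 800,000 alleles.

Terms must therefore also be selected independently of the line. Add all genomic matches with up to three mismatches in the 19 PAM-proximal bases. Measure both sets by deep sequencing in stem cells edited under production conditions, subtract matched controls, and confirm small values across donors.

Sum the confirmed fractions, then substitute detection limits at negative sites for a panel-wide upper estimate. Recalculate from new measurements if high-fidelity Cas9 is adopted.

Report the panel's composition with B. Unlisted sites and large structural changes remain uncounted, and evidence is too sparse to supply a correction factor.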